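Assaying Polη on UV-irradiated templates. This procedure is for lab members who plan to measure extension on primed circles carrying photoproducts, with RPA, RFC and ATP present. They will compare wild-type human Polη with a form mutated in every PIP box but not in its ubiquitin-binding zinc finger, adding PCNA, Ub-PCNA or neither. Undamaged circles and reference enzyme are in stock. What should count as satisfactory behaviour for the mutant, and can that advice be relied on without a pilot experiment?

1. Check the proteins on undamaged circles first, because the expected directions are known there. Both clamps stimulate wild type and inhibit the triple mutant, whose zinc finger needs a PIP box to give net stimulation. Expecting an unchanged signal would condemn good enzyme.

2. Run 0.25, 0.5 and 1 nM polymerase, comparing each protein with its own no-clamp lane. That lane must be strong enough to show a drop, and should match reference enzyme.

3. Troubleshoot if wild type is not stimulated, since the run then cannot judge the mutant. If the mutant is flat or stimulated, verify its identity and the conditions before discarding it.

4. Repeat the comparison on irradiated circles, because inhibition on damaged DNA is not established.

You can rely in advance on the comparison method and on the directions for undamaged circles under the usual conditions, which include 50 mM NaCl. Behaviour on damaged DNA or at other salt and protein levels needs a pilot, and numerical limits need your own replicates. Keep a mutant that shows normal basal activity and the expected fall on undamaged circles, and use it for that pilot.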